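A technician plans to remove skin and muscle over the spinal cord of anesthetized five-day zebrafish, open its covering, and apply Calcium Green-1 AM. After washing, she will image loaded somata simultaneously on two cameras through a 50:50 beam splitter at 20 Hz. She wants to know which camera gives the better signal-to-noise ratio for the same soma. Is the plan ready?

Model answer: Deep dissection changes a dye's access, and so can change which cells it marks. Motor neurons load fairly selectively when skinned but intact muscle is bathed for an hour, probably through their axons. Exposing the cord may cut those axons and label interneurons, undermining any claim about motor neurons in particular.

That mixing may well happen here, but the question concerns cameras. Both receive light from the same soma at the same moment, so its identity cannot favor either one. An interneuron serves as well as a motor neuron, and an unlabeled cell is absent from both images. The plan is ready, with the dissection unchanged.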